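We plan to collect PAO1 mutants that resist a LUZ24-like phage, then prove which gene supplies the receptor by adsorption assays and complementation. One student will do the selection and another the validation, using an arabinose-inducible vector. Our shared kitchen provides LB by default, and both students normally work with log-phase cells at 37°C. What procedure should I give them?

All your stages rely on a contrast between a parent that has something and a mutant that lacks it. If culture conditions suppress that trait in the parent, the two look alike, whether you are selecting, measuring or rescuing.

The trait here is surface Psl, the receptor for these phages, which is about ten times scarcer on log-phase cells in LB than in minimal medium. Probably for that reason, LB can let sensitive cells swamp a selection. It could also make a correctly complemented mutant look unrescued, so that you reject the right gene.

Have the students agree on a medium experimentally, as the findings don't hold in every lab. They should challenge 10⁵ CFU/mL at MOI 1 for 24 hours, beside uninfected controls, in LB and in MOPS with 20 mM acetate, calcium and iron. Acetate is the likelier to clear, and both students must stay with whichever does.

The first then selects in 90 wells, each holding 10⁴–10⁵ cells and 10⁸ PFU, for 36–48 hours, and streaks survivors three times. The second measures free phage after ten minutes at MOI 0.01. The parent should bind most of it and receptor mutants almost none. Complementation, in that same medium, should restore both binding and plaques.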